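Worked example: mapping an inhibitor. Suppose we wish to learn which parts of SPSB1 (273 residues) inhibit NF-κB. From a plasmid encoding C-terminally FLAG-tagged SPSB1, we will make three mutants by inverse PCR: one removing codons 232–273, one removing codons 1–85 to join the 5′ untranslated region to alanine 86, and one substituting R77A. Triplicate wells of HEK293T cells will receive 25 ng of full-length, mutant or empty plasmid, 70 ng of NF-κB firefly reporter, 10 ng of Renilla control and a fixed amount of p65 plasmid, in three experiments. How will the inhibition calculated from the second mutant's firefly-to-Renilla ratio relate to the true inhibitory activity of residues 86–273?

Inverse PCR copies the whole plasmid except the stretch between two outward-facing primers, and the ends are then joined. The product contains only what was retained or added on the primers. To translate its mRNA, a ribosome scans from the 5′ cap and normally starts at the first AUG in a suitable context.

Codon 1 is SPSB1's start codon. Removing codons 1–85 and joining the untranslated region directly to alanine 86 deletes it without supplying another, and the C-terminal FLAG tag provides none upstream. Ribosomes will therefore scan past codon 86 to a later AUG. If that is out of frame, they will make an unrelated peptide. If it is in frame, they will make a shorter, FLAG-tagged fragment that lacks part of the SPRY domain and is unlikely to fold properly. Neither is residues 86–273.

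The second mutant's firefly-to-Renilla ratio will most likely be close to that of empty plasmid, giving a calculated inhibition near zero whether or not residues 86–273 can inhibit NF-κB. It would be wrong to conclude that the first 85 residues are required. Renilla normalisation corrects for transfection efficiency, and three experiments establish reproducibility, but neither shows that the intended protein was made.

Could the other mutants also look inactive simply because little protein accumulates? They keep their start codons, but truncations and substitutions can destabilise a protein enough to matter, so any loss of inhibition needs an anti-FLAG blot beside it. For the second mutant, however, adding more plasmid would not help, because the intended product is missing altogether.

Redesign the primer to place a Kozak sequence and start codon, GCCACCATG, immediately before alanine 86, and sequence the junction. Confirm a FLAG band of roughly 22 kDa, then compare inhibition at plasmid doses giving protein levels similar to full-length SPSB1. Only the rebuilt construct can measure the activity of residues 86–273.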